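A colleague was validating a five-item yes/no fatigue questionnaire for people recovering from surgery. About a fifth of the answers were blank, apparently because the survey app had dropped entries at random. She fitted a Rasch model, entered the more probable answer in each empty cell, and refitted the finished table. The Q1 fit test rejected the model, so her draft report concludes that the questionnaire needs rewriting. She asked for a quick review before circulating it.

The rejection cannot support that conclusion yet. Entering the more probable answer turns a 60% chance of "yes" into a certainty. Q1 compares observed and expected item counts within score groups, and it detects these overly regular answers even after refitting. With this many blanks, a correct model can fail about half the time or more, however randomly the entries were lost.

She should restore the blanks and fit all recorded answers by marginal maximum likelihood, computing scalability H from pairwise tables. Q1 then rejects much nearer its nominal rate, though still somewhat too often. She can cross-check fit on complete forms, but should distrust their parameter estimates if nonresponse might depend on fatigue.

The evidence on the size of this effect is narrow, so she should check it before rewriting anything. She can simulate from her fitted model, delete a fifth of the answers, both randomly and in relation to fatigue, and rerun the analysis. Comparing rejection rates with those of the undeleted data shows how much misfit her procedure creates.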